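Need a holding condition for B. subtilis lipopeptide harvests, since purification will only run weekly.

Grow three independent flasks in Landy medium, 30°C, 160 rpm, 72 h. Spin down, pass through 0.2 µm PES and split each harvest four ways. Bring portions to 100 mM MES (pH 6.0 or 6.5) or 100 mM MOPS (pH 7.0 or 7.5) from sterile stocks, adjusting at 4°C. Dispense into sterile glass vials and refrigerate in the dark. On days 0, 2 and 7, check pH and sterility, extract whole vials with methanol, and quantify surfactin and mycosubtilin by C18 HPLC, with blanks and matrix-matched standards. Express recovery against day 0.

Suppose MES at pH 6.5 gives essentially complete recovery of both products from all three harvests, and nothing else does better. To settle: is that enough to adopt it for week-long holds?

The first thing to weigh is whether the buffer can hold against the spent medium. Landy medium starts with roughly 30 millimolar glutamate, and the harvest may contain tens of millimolar organic acids, but these buffer weakly at pH 6.5. MES has a pKa near 6.3 in the cold, so 100 millimolar leaves us tens of millimolar capacity in either direction. With the cells removed, little new acid should form, and adjusting at 4°C avoids a temperature shift.

Next we set degradation against seven days. Surfactin's lactone ring is vulnerable to alkali, but hydroxide here is only around ten nanomolar, and mycosubtilin's amide-linked ring is sturdier. Secreted enzymes will pass the filter, yet they had the full week to act in three separate harvests without causing measurable loss. Continued production could conceal degradation, but filtration, refrigeration and the sterility checks make that implausible.

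Could we be exceeding solubility? Surfactin may be present at hundreds of milligrams per litre, but it precipitates mainly below about pH 5 and should remain charged and largely micellar at 6.5. Mycosubtilin is less soluble, and whole-vial extraction would count any settled material as recovered. We are therefore measuring intact product in the container, which is the relevant quantity for an already clarified harvest awaiting purification. Wall adsorption, at roughly a milligram per square metre, would take about a microgram from a vial holding tens to hundreds, and proportionally less from a larger bottle.

Finally, any loss on the filter precedes day 0, so it affects yield without distorting storage recovery. Matrix-matched standards cover buffer effects on the assay, and MES should elute far ahead of either product. Other conditions may tie with this one, but we only need one that works.

I would adopt MES at pH 6.5 as planned, for sterile filtrates held cold and dark in glass for up to seven days. The risk of meaningful product loss over that period looks low, and I am fairly confident in that reading.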